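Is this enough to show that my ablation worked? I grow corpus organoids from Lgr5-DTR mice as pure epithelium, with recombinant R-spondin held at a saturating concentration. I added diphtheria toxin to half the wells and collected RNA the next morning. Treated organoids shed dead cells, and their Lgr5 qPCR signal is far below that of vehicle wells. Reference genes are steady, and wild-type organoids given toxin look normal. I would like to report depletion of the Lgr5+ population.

Yes, that reading is reasonable. Lgr5 can mislead in the intact corpus after several days of dosing, when rising stromal Rspo3 apparently induces it in survivors and hides chief cell loss. That situation calls for counting cells stained for gastric intrinsic factor, although labs report mixed results, so check it if you move into mice.

Your cultures have no stroma, and their R-spondin is already saturating and constant, so that feedback is absent. Normalize to your reference genes, calculate 2^−ΔΔCt against vehicle across independent cultures, and report the decrease alongside the cell death and wild-type control.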